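When a reference condition does part of a treatment's work, the treatment gets credit only for the remainder. Studies of detachment, for example, may compare mirror gazing with a nature video. Yet watching the video alone in a dim room also produces detachment, possibly through passive immersion. Similar scores can therefore mean that both groups changed.

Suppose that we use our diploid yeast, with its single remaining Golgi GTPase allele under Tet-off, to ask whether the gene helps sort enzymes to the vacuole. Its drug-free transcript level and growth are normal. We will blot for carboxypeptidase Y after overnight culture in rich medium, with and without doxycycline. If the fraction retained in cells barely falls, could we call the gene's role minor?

The drug-free culture, like the video group, has been treated in its own right. Strain construction may already cause enzyme to escape, so a major sorting role could read as a minor one. Unlike volunteers, these cells cannot be tested before the control procedure, so their parent must supply the starting value.

Promoter replacement can cause partial loss of function that neither transcript nor growth reveals. Before drawing a conclusion:

1. Make an add-back by integrating the gene, with its own promoter and terminator, into the conditional strain.
2. Measure retention in the parent, conditional strain and add-back, with and without doxycycline, across independent cultures.
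3. Compare untreated conditional cells with the parent first. A deficit that the add-back repairs belongs to the gene. If rescue fails, suspect a secondary mutation, a construct effect or a faulty add-back.
4. Judge the gene's role from repressed retention relative to wild type, corrected for any drug effect on the parent.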